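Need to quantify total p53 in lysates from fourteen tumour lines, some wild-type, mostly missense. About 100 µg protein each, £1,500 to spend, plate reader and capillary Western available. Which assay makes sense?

I'd use the capillary Western with DO-1 or DO-7. Both bind the N-terminus, away from most missense mutations, and you'll see truncated products while using only a few micrograms. Antibody, recombinant p53 and a few runs should fit your budget, though get a quote if you need whole new modules.

1. Titrate one wild-type and one high-expressing mutant from about 0.02 to 1 mg/mL, trying antibody at 1:25, 1:100 and 1:400. Stabilised mutants often need much more dilution.
2. Include a p53-null lysate, such as H1299, and ideally a nutlin-treated wild-type to confirm the peak.
3. Run all fourteen within the linear range, alongside a five-point recombinant p53 curve in null lysate.
4. Normalise to total protein and repeat on two more days with a shared reference lysate.

A sandwich ELISA is better if the wild-type lines are too faint or many more samples are coming. Confirm that both antibodies bind outside the DNA-binding domain, or mutations could masquerade as differences in abundance. For the same reason, avoid the conformation-sensitive PAb240 and PAb1620.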